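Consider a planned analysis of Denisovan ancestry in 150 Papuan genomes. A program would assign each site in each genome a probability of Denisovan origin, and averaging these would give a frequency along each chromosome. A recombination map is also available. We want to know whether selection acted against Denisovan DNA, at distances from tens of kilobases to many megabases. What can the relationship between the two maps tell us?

Write program A's map as A = T + E, where T is true frequency and E is error. Place it and recombination, R, on an even grid. The maximal overlap Haar wavelet transform takes differences between adjacent block means at doubling widths. Because it is linear, the coefficients at each scale obey

Cov(A, R) = Cov(T, R) + Cov(E, R).

Widespread selection against Denisovan DNA makes the first term positive. If programs miss short tracts where recombination is high, which is a plausible but unconfirmed mechanism, the second is negative. One map cannot separate them.

A second program on the same people gives B = T + F, so A − B = E − F. Disagreement therefore reveals error, although shared error cancels.

Neanderthal maps of Europeans agree well above several megabases and weakly at tens to hundreds of kilobases. That boundary is not established for Denisovan ancestry, where similar disagreement would undermine fine-scale claims.

So compute Corr(A, B), Corr(A, R) and Corr(B, R) at every scale, from both mean probabilities and thresholded calls. Weight chromosomes by length and jackknife over them. Check any negative fine-scale sign by running both programs on simulations without selection. Proceed where the maps and their recombination trends agree, and otherwise try narrowing the claim to those scales first.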